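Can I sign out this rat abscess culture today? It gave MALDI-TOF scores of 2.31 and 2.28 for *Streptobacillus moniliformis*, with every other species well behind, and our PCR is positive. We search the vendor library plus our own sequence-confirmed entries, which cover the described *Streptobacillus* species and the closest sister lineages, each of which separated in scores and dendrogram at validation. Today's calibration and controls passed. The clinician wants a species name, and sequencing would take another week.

Yes, report it as *Streptobacillus moniliformis*.

The time to hesitate is when a library holds the familiar species and lacks its nearest relatives. A sister species shares many protein peaks, so it can score above 2.0 under the wrong name when it has no entry of its own. It may also share the PCR primer sites. In that setting you would write "*Streptobacillus* sp." and sequence if the species mattered, even if distant relatives had been cleanly rejected.

Your library, however, includes the closest lineages, their identities rest on sequence, and you have shown that they separate. They competed for this match and lost clearly. Your score can be read in the ordinary way, so follow your normal procedure.

1. Confirm that the spots came from a pure culture and that their positions match the accession number, as for any specimen.
2. Record the passing calibration and controls, along with the library version searched.
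3. Apply your usual acceptance rules. Both spots exceed 2.0, agree on the name and stand well clear of the next species.
4. Enter the PCR as a supporting result. The species call rests on the validated spectral match.
5. Issue the report today, without a "presumptive" qualifier, and store the isolate according to your usual policy.

There is no reason to wait a week for gene trees or a genome comparison. A biochemical card would not help either, because it does not reliably distinguish these species. Save sequencing for isolates with persistently low scores, conflicting replicates or two species nearly tied.

For anyone reading this elsewhere, laboratories have had mixed results with close relatives, and the evidence is limited. Check your own species list and validation records before borrowing this answer. The poster has already done that work.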